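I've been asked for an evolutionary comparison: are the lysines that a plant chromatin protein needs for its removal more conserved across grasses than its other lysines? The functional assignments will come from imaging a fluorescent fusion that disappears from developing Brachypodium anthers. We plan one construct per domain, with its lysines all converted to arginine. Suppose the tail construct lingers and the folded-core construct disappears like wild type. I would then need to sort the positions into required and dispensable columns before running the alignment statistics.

My comparison is only as good as those columns, and the core result cannot fill the dispensable one. In Arabidopsis female spore mother cells, H1.1-RFP with a large folded-domain block is depleted normally even though one of the block's substitutions, made alone, causes persistence. That hasn't been established for my grass protein, but I should assume it can happen. If it does, I would put a required lysine among the controls and compare the wrong groups.

So the assignments need more work before the statistics.

First, I'll add an unresolved column and put every core lysine in it. The tail contains something of interest, but its block does not say which position, so those lysines also await individual assignments.

Second, I'll rank the lysines by ubiquitination evidence, using proteomics from another tissue if necessary. I won't rank by conservation, because that would build my hoped-for answer into the sample.

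Third, I'll change about six leading candidates to arginine, which preserves charge while preventing ubiquitin attachment. A stabilizing set gets split into the suspected site alone and the remaining sites. A depleted set sends me to single sites or other small combinations.

Fourth, I'll express each beside wild type in the same system and score several independent lines blind, at the stage when wild type is gone. Unexpected negatives get sequenced. The core block and its best single mutant belong in the same imaging session.

Fifth, for persistent mutants I'll compare localization and photobleaching recovery with wild type, to test for tighter chromatin binding. My column heading will be “needed for normal removal,” since persistence doesn't prove ubiquitin attachment.

I'll request the best-supported core single mutants along with the tail subdivisions, and run the conservation comparison only on positions that have been tested individually.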